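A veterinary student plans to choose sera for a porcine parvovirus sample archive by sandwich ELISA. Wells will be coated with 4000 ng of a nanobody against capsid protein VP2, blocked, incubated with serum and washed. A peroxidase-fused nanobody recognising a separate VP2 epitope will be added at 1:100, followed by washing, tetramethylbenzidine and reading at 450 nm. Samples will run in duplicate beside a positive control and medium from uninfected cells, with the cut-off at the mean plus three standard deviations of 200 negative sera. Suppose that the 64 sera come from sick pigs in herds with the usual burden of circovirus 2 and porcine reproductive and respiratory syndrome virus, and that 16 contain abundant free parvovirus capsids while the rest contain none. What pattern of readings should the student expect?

Your signal needs something to bridge the coated nanobody and the peroxidase-labelled one. A parvovirus capsid does that well, since its 60 subunits are mostly VP2 and offer many copies of both epitopes.

I would first consider whether the other infections could supply a bridge. Circovirus 2 and the reproductive and respiratory syndrome virus have structural proteins unrelated to VP2, and would need to bind both nanobodies, which is very unlikely. Sick pigs can have stickier or haemolysed serum, but nanobodies lack the Fc region behind much antibody interference, and the serum is washed away before detection. Your cut-off also already allows for ordinary serum background.

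The other concern is losing true positives. Pig antibodies can mask capsids, but your 16 samples contain abundant free ones. Excess antigen should not cause a hook effect either, because unbound capsids are washed out before the detector arrives. The 4000 ng coating exceeds what a well can hold, but the surplus simply washes off.

You should expect two well-separated groups: 16 sera clearly above the cut-off, some perhaps saturating, and about 48 near the negative-serum background, regardless of the other infections. The positive control should be high and the uninfected medium low. An occasional negative may just cross the line and deserve a retest, although normally distributed backgrounds would predict fewer than 0.1 such results among 48. The assay should be suitable for choosing these archive samples.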